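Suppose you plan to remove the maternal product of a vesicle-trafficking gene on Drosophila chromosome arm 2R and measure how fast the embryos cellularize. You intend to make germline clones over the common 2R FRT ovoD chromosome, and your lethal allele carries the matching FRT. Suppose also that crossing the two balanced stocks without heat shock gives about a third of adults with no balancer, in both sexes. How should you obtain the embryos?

**1. When is this ovoD chromosome known to be unusable?**

It fails with grainyhead (grh). The chromosome is zygotically lethal over grh alleles, so there are no females in which to make clones. For that gene, you make clones over FRT42D GFP and hand-pick the embryos that lack maternal GFP. An ovoD insertion within grh is a likely explanation, but it is unproven.

**2. Which fact decides whether your trafficking gene needs the same treatment?**

The share of adults without a balancer decides it. Two balanced parents produce four equally frequent classes, and the class with two balancers dies. Viable mutant/ovoD flies should therefore make up a third of the survivors. Your cross meets that expectation and includes females, so whatever kills grh/ovoD flies is no obstacle here.

**3. What should you do next?**

Repeat the cross with hs-FLP present, heat-shock the larvae, and mate the resulting mutant/ovoD females. Only their clones can produce eggs, so sorting by fluorescence would add needless work. Go ahead with ovoD as planned.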